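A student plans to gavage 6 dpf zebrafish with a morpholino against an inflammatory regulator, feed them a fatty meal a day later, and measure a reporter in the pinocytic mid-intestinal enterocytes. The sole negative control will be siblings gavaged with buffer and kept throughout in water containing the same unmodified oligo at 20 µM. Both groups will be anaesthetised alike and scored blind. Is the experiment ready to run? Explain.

Model answer: Injury from gavage is the familiar concern, but both groups undergo it.

The weakness is a control that counts as untreated only because the reagent is supposed to remain outside cells. That assumption is unsafe for cells that imbibe their surroundings, since a little escape from many vesicles can add up to an active dose.

The control larvae will swallow oligo, and the scored enterocytes will absorb it. Both groups may therefore be knocked down, shrinking the difference and making the regulator seem irrelevant.

The plan needs revising, because immersion is itself a treatment. It produces partial but functional knockdown in this segment, so the student can drop gavage altogether. Soak one group in 20 µM targeting morpholino from 6 dpf, for 24 hours before the meal and throughout the challenge. Soak siblings identically in a matched control oligo. Measure knockdown and the reporter within the uptake segment, and confirm any effect with a second, independent morpholino.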